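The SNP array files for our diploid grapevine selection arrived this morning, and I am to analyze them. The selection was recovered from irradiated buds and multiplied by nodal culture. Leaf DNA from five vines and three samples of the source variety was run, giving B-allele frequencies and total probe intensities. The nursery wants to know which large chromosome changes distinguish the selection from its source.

Data like these arise from buds containing many cells, each damaged differently by irradiation. Successive cuttings inherit different shares of their descendants, and each array averages whichever lineages reached one leaf. My five vines may therefore have different genotypes. Keeping only shared calls could discard the selection's most frequent deletion, while averaging arrays would dilute it.

I will choose probes heterozygous in all source samples and compare each vine with them individually. Support must come from consecutive probes, with source-to-source comparisons setting the noise level. In a diploid, a deletion in a proportion f of cells moves the affected allele from 1/2 to about (1−f)/(2−f). If half the cells carry it, I expect bands near 1/3 and 2/3, so I must inspect frequencies as well as genotype calls. Reduced total intensity would support copy loss.

I will retain segments found in just one vine and confirm them by digital PCR. Then I will assay dozens of vines, sampling roots, stems and leaves beside source controls, before telling the nursery how common each change is.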